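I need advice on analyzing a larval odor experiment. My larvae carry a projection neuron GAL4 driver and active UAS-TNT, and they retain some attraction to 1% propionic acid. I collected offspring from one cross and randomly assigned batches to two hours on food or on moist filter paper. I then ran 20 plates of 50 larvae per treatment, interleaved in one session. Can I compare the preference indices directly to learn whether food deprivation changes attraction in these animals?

The active UAS-TNT strain can apparently reduce larval odor attraction even without a driver. That matters when active and inactive TNT larvae are compared to show that neurons are required, because the groups then differ in strain as well as in silencing. Such a claim needs driverless active-TNT larvae and a dose at which they respond normally.

Your larvae, however, came from one cross and were assigned at random. Both groups have the same driver, insertion and background, so a strain difference cannot create a gap between them. Go ahead with the direct comparison at your present dose.

For each plate, calculate (O − S)/(O + S), where O and S are the counts in the odor and solvent zones. Treat plates as replicates, plot their values, and compare treatments with Welch's t-test if the distributions are reasonably well behaved. Report the mean difference and its 95% confidence interval as the effect of food deprivation in this genotype at 1% propionic acid. Your question needs no further crosses.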